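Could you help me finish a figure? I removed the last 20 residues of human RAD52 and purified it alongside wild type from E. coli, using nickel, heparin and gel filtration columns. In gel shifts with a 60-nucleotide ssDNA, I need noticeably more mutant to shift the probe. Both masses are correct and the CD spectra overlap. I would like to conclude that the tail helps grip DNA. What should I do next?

First find out whether you changed the ring mixture. RAD52 can form open and closed rings, which gels, intact mass and CD cannot distinguish. Closed ones can bind ssDNA around ten times more weakly, and tail deletions can favor them. Not every lab sees both, so test your own stocks.

Run each over Resource S at pH 7.0 with 0.2–0.6 M NaCl. Open rings elute first, but confirm this by electron microscopy. Repeat your shifts with equal concentrations of open rings. Restored binding implicates ring opening, while a remaining defect justifies testing tail–DNA contact directly.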